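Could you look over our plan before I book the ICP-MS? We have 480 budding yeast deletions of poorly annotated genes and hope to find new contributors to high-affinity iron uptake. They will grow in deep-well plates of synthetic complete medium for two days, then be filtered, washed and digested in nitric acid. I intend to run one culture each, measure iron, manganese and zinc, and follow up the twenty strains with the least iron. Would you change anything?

Yes. Above all, add molybdenum. In well-supplied yeast, losing FET3 or FTR1 can raise Mo by a fifth to twofold while Fe, Cu, Co, Mn and Zn stay statistically normal, so your ranking could miss real uptake mutants. That profile rests on one screen in synthetic medium. Other labs see iron or copper fall, so keep both as criteria.

1. Run a pilot with fet3, ftr1 and ctr1 deletions and iron-limited wild type. Confirm that your medium supplies enough molybdate to quantify in cells and that Mo rises with your harvest time and washes. Check Fe and Cu too.

2. Grow four cultures per strain, since single cultures may lose about half your hits. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.

3. Normalize for biomass and plate, then calculate Z = (strain value − reference median) / robust standard deviation. Keep anything with Mo above 3.5, or Fe or Cu below −3.5. Adjust these cutoffs using control recovery and the false discovery rate.

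4. Sort the Mo hits provisionally. High Mo alone, or with low Fe or Cu, points first to iron uptake, iron handling or the copper supply that uptake needs. Accompanying low K and Mn suggest mitochondrial dysfunction, your main alternative. Low Mg, P and Co suggest a vacuolar ATPase defect.

5. Test iron status before considering molybdate or sulfate transport. Measure growth under iron chelation and iron-regulon induction, and see whether extra iron or copper restores growth and normal Mo. Check growth on glycerol with and without those supplements. Record spent-medium pH, since acidification might promote molybdate binding to the wall, although the mechanism is unknown.

Treat the result as a candidate list. Some mitochondrial and general transcription mutants also raise Mo alone, and many iron-related deletions leave it unchanged.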